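Computational chemists might reasonably expect a triplet calculation with the correct total spin to be trustworthy. Nevertheless, the widely used UB3LYP method can pass that test while making small fused rings look more antiaromatic, by their magnetic shielding, than a method treating several electron configurations does. Why remains unresolved.

Brain imagers may put similar faith in resampling their participants. But a common noise-removal step begins from a random guess, and rerunning it on identical scans can change which processing pipeline looks best. Resampling one run misses that variation.

In each case, the check leaves an influential choice untouched.

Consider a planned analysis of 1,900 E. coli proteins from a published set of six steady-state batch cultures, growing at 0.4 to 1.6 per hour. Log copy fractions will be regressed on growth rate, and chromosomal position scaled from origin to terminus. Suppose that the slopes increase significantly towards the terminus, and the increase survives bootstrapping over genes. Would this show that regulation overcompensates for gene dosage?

Here the untouched choice is the dataset, equivalent to the chemist's method or the imager's seed. Every bootstrap sample inherits the same six cultures. Slopes from a single study are unreliable, often in sign, and even a significant genome-wide trend can point the wrong way. Study-specific errors and growth conditions are probably responsible. Combined E. coli data give a weak decline towards the terminus, so general overcompensation would be the wrong conclusion.

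Rerunning the analysis cannot help, because the variation lies between experiments. Assemble all wild-type, steady-state datasets with at least a twofold growth range, aiming for dozens of conditions. Obtain each gene's slope k and standard error SE within each, and calculate Σ(k/SE²)/Σ(1/SE²), checking that no small dataset dominates through accidentally tiny errors. Finally, rebuild the consensus from about 100 random subsets of conditions at several sizes, and treat a correlation that has not plateaued as probably too weak.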